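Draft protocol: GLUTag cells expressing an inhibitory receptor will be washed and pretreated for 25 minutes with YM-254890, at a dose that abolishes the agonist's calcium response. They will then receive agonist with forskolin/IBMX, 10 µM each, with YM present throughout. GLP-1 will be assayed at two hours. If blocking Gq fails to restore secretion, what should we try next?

Comments: Most readers would suspect too little inhibitor, but the dose is already sufficient to eliminate the calcium signal.

The weaker point is using one compound's ability to rescue as the measure of a pathway. A side action that helps the outcome exaggerates rescue, and one that hinders it disguises rescue. The nuclease inhibitor mirin may do the former: it preserves reversed DNA replication forks, but possibly causes more to form as well.

Here the error runs the other way. Secretion regained from the receptor can be lost from the stimulus, so Gq would be abandoned prematurely. YM suppresses the GLUTag response to forskolin/IBMX even at 100 nM, for reasons not yet identified, and adding more makes it worse. Change the stimulus.

1. Substitute 300 nM PMA, whose response YM doesn't detectably reduce.
2. Test basal, PMA and PMA-plus-agonist conditions with and without YM, in receptor-expressing and control cells.
3. Verify that PMA alone is spared, then compare percentage inhibition calculated within each treatment.
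4. If inhibition vanishes under PMA, pilot the less-tested 50 mM KCl. If only forskolin/IBMX reveals it, seek genetic confirmation.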